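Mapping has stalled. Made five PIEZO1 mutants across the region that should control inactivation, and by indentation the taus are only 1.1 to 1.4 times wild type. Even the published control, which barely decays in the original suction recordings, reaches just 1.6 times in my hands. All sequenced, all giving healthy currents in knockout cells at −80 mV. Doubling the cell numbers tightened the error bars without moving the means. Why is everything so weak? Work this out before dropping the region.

My best bet is that indentation is compressing the differences. Your published control is weak too, and its phenotype was established with suction, so these data can't yet count against the region. A pressure step keeps the patch loaded, whereas under a stationary probe the cell can relax and local tension can fall. The current then probably decays partly because channels lose their stimulus and deactivate, which caps the tau even for a mutant that barely inactivates. Going whole-cell can also change the kinetics. More cells won't remove either bias.

This compression doesn't occur in every setup, so check it in yours. The quickest test is to record wild type and that control in cell-attached patches with a pressure clamp, borrowed if necessary. Match the paper's voltage and solutions, or start at −80 mV in a high-potassium bath with 500 ms steps from −10 to −80 mmHg, at least 10 seconds apart. Five to eight patches each should reveal a difference that large. Use early sweeps, because repeated suction erodes wild-type inactivation. If the control barely decays, rerun all five mutants that way, including those that looked normal, and compare peak with end-of-step current near saturation.

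Patches adapt too, so also compare a −60 mmHg test pulse from rest with one given immediately after 500 ms at −20 mmHg. Inactivated channels resist reopening, so an impaired mutant should keep more of its peak than wild type.

The next possibility is the analysis, which you can check today. An exponential with a free offset can return a nearly normal tau while hiding a large sustained current. Overlay normalised traces and compare the fraction remaining at the end of the step and the charge divided by the peak. If the control separates, use those measures, but still confirm negatives by suction.

Less likely, the probe is slipping or its mount is relaxing during the hold. Film a step, and tighten or shorten the mounting if the tip moves.

If the control stays weak under suction, check that its species and residue numbering match the paper, and request the authors' plasmid. Without a pressure clamp, try indentation at positive voltages and compare the current after probe withdrawal, though a negative result would remain inconclusive. I'd drop the region only once the control shows its full phenotype and your mutants, ideally including harsher substitutions, still resemble wild type under pressure clamp in both decay and the two-pulse test.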